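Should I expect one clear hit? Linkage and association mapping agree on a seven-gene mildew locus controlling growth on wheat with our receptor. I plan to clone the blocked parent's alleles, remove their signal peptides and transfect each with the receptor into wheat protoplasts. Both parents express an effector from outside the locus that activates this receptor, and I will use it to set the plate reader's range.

You may get none. Each gene is being tested without a partner that accompanies it in real life, and effects that depend on a combination vanish when it is split up. In neuron cultures, lowering glucose can seem harmless until a glycolysis inhibitor is also present, perhaps because only then does energy supply become limiting.

Your absent partner is the effector that both parents make. The colonising parent somehow gets away with expressing it, and a gene responsible for that would look inactive in your wells. Agreement between maps is no protection, since both detect only variation.

The locus may encode a suppressor, whose active allele would be in the parent you aren't cloning. Clone both parents' alleles, and test each with receptor alone and with receptor plus effector, keeping effector dose and total DNA constant. Add candidate-free and receptor-free controls. Your hit may be improved survival with only the colonising allele.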